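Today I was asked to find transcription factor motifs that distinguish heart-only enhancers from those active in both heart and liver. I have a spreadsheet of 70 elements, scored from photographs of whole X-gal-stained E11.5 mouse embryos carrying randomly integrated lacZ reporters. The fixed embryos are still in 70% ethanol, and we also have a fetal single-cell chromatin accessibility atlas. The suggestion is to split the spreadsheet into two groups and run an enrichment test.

Labels like these come from someone looking at an intact embryo and deciding which organs are blue. Liver stain can be missed that way, probably because the liver is naturally coloured and directly below the heart. My heart-only group could thus contain dual-organ enhancers, blurring the very contrast I am testing. The labels need checking first.

1. I will rescore the photographs, judging liver separately and holding its negatives as provisional.

2. I will select heart-positive and liver-accessible elements for sectioning, however clean they look. To order the queue, I will take each element's strongest overlapping peak, depth-normalise, log-transform and z-score across cell types, then flag those highest in liver populations, including erythroblasts. Accessibility predicts activity only modestly, so it cannot supply a label.

3. I will tell histology explicitly to omit xylene, which can dissolve the product and falsely confirm my negatives. From 70% ethanol, the baths are 80%, 95% and three changes of 100% ethanol, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, for 20 minutes each.

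4. I will cut at 5 µm through heart and liver, avoiding xylene in dewaxing and mounting too. Bright field without counterstain will show the blue, and haematoxylin and eosin will identify the tissue.

5. I will require stain inside liver cells on at least two sections, remembering the round, dark erythroblasts in the sinusoids. I will compare with a nontransgenic embryo and check that the photographed heart stain survived.

6. I will need three independent embryos to agree, cutting more whenever a new domain appears, and will log positive/scorable counts with the examination method.

Confirmed liver positives keep their heart call and move to the dual group. Uncut negatives are "not detected in whole mount" and stay out of the main comparison. No general miss rate is known, so I cannot simply correct for them statistically. Then I can run the enrichment.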